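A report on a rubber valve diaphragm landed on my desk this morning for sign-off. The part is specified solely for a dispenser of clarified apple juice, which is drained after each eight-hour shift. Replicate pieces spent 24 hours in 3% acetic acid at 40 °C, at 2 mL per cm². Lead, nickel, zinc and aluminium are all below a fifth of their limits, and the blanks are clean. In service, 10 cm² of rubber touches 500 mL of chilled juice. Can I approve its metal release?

First I should ask whether the test liquid fits the food. An acid pass can mislead when an elastomer will touch dairy products or alcohol, because 50% ethanol can draw out much more lead or nickel than acid does. For those uses I would test both liquids and take each element's higher value.

This diaphragm only meets clarified apple juice. That is an acidic, aqueous food, exactly what acetic acid represents, so I can use the report as it stands without an ethanol test.

The duration also fits, since 24 hours covers an eight-hour contact. The blanks show no contamination, and nothing is close enough to a limit to need repeating.

That leaves geometry. The test had 0.5 cm² per mL, and the dispenser has 10 ÷ 500, or 0.02 cm² per mL. Estimated concentrations in use are therefore the measured values multiplied by 0.02 ÷ 0.5, or 0.04, which puts each below 1% of its limit.

I will sign off these four metals for the specified juice service.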